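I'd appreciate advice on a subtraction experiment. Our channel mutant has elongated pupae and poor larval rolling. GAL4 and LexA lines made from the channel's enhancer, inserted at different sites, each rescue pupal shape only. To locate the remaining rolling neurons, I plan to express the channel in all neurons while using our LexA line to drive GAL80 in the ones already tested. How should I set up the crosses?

Cross each driver into a normal background first, without effectors, matching the rescue copy number. Compare rolling with matched larvae lacking drivers. The enhancer fragment could itself impair rolling while sparing shape, masking rescue with either activator at either site. Your subtraction would carry that fragment too.

Then rescue using an unrelated enhancer verified to overlap the neurons already tested and to be harmless alone, omitting both old drivers. If rolling returns, there may be no remaining neurons to find. If the old drivers impair rolling alone, reserve them for anatomy and pupal shape.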